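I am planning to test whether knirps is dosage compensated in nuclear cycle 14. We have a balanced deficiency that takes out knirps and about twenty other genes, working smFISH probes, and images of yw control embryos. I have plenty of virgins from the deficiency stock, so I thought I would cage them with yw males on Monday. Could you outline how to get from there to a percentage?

The usual comparison, your Monday cross against yw embryos, changes the mother along with the copy number. Her deficiency could alter the egg and lift zygotic knirps expression, making a partial response appear total.

Set up that cage, but add yw virgins with deficiency males, and collect fresh yw controls alongside. For each direction, calculate R as the one-copy mean over the control mean. Percent compensation is 100 × (2R − 1). Bootstrap embryos to compare the directions. Your main figure should come from the deficiency fathers, with both figures shown if they differ.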